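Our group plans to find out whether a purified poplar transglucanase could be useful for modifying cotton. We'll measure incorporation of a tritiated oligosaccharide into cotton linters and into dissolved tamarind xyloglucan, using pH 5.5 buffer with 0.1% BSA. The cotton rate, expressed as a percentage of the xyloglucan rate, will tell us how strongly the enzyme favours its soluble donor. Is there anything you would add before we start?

Add a second BSA concentration. A transglucanase can be much less active on insoluble cellulose in 0.1% BSA than at percent levels, with little change on soluble donors. Your percentage would then partly reflect the buffer. Nobody should assume the answer for a purified poplar enzyme on cotton, so measure it.

Split one enzyme batch among four conditions: linters and xyloglucan, each at 0.1% and 3% (w/v) BSA. Keep the mass and pretreatment of the linters constant. Run triplicates, and subtract a heat-inactivated blank for each condition.

If only the cotton rate rises, test some intermediate concentrations and try the lowest one that gives nearly maximal activity, using it for both donors. If both rates rise, titrate BSA on both and see whether the percentage moves. If the cotton rate does not rise, stay with 0.1% and look at how accessible the cellulose is.

Then calculate 100 × net cotton rate ÷ net xyloglucan rate at your chosen BSA level, and quote that level with the result.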